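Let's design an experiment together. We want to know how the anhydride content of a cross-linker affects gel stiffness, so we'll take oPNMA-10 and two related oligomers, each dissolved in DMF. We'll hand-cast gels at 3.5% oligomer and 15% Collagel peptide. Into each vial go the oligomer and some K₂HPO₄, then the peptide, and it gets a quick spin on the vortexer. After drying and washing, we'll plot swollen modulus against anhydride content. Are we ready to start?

We need one change first. With this base, quickly mixing in the peptide at the end gives weaker oPNMA-10 gels than mixing peptide and phosphate beforehand. At least one point on our plot would be pulled down by our pipetting. We can't assume that the other two oligomers would shift equally, so using the same order throughout doesn't guarantee a fair comparison.

Start instead with 160 µL of 37.5% peptide and add 40 µL of 0.87 M K₂HPO₄. You'll see it go white. Now, here is the part to write down: mix thoroughly for at least thirty seconds, until it's clear. Then, and only then, add 200 µL of 7% oligomer in DMF and shake for five seconds.

For each of the two other oligomers, cast three gels this way, three the original way and three with the organic base NMPO, and compare them swollen. That tells you whether the order matters for them too. Then draw your anhydride plot from gels that all began with a clear premix and received their oligomer last.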